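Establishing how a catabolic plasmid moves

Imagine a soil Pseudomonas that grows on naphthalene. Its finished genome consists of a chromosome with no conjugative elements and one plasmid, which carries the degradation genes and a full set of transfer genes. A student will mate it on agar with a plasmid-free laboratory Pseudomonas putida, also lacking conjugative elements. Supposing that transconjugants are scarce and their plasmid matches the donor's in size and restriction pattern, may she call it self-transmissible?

Yes, provided the ordinary mating controls hold.

Scarce transconjugants call for more care when a donor has several plasmids. A gene may then travel with a helper, and the main product can change with the recipient, as it does in plate matings of one Salmonella donor. Because that result varies between laboratories, people with such donors should check by distributing independent cultures among several recipients.

Here the genome contains one plasmid and nothing else able to conjugate. There is no helper to fuse with or borrow machinery from, and the plasmid arrives unchanged. One recipient and the standard procedure are enough.

1. Grow replicate cultures of the donor and of a recipient with a selectable chromosomal marker. Mix them on agar, and incubate each parent separately alongside.

2. Include a mixture treated with DNase, and one in which cell-free donor filtrate replaces the donor. These test for uptake of free DNA and for transfer by phage.

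3. Resuspend the cells and plate them on medium that requires both naphthalene use and the recipient's marker. Neither parent alone should grow. Count the donors on a separate plate.

4. Purify colonies and confirm a second recipient trait, to exclude donor mutants that survive the selection.

5. Confirm the degradation genes by PCR, and run the intact plasmid and its digest beside the donor's.

6. Divide the number of transconjugants by the number of donors, and record this frequency with the recipient and mating conditions.

A low frequency means that transfer is inefficient under these conditions. It does not imply a hidden partner. Further recipients would help describe host range, but that is a separate question.

If transfer survives DNase, filtrate gives nothing and verified recipients contain the unchanged plasmid, she should report it as self-transmissible.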